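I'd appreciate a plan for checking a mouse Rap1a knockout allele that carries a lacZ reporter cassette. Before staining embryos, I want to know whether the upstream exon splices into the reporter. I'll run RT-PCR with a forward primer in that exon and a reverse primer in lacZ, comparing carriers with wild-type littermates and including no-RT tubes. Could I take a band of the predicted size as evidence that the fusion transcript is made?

Yes, read the gel in the normal way. Rap1a RT-PCR becomes ambiguous when both primers match its two transcribed retrocopies, which then produce a band even in true knockouts. Your reverse primer is in lacZ, which neither copy contains, so your pair cannot amplify them. Run carrier and wild-type cDNA with the no-RT tubes, a water blank and a housekeeping control. If the predicted spliced product appears only in reverse-transcribed carrier samples, conclude that the fusion transcript is made and go on to staining.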